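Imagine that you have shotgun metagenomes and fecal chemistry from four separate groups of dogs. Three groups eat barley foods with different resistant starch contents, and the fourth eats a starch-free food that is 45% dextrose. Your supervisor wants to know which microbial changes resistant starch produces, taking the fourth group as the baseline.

Ask what the stools looked like. That sugar load can cause diarrhea, probably osmotic, bringing higher pH, fewer short-chain fatty acids and different microbes. Against a sick baseline, every barley food looks beneficial. Laboratories disagree here, so check stool scores and dry matter in each group yourself. If the baseline dogs had diarrhea, report it as the likely explanation and compare only the groups that tolerated their food. Be prepared for a modest answer, because at low levels, four times as much resistant starch may hardly change total acids or community composition.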